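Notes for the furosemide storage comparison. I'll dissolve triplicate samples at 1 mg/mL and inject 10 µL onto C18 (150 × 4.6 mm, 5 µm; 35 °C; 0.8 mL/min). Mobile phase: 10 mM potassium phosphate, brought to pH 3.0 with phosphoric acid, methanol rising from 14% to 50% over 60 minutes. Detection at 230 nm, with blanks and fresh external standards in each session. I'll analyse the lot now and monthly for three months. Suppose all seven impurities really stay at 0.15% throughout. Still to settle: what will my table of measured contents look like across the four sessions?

My detector responds to anything absorbing at 230 nm, and each content comes from a peak area divided by that session's standard response. At 0.15%, each impurity is present at 1.5 µg/mL, or 15 ng injected, which should be comfortably measurable for these aromatic compounds. If an impurity were absent, I would see only baseline at its position. Solvent contaminants could imitate it, but my blanks would reveal them.

I wonder most about remaking the mobile phase each month. Furosemide and several related compounds are acids whose retention responds to pH near 3, and temperature and methanol content also move peaks. But moving a peak barely changes its area, and my standards experience the same conditions. A 1% flow error changes areas by roughly 1% in both, so it cancels. To alter my table substantially, drift would have to merge peaks or make me misassign them. With phosphate buffering, a thermostatted column and a shallow gradient, that is unlikely unless a pair is already barely resolved. I would also see the merger in the mixed impurity standard before calculating anything.

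Could I create extra impurity after dissolving the powder? Furosemide solutions are light-sensitive, and converting just a few hundredths of a percent would show without appearing in the blank. Fresh preparations in amber vials should keep this small, and reinjecting the first preparation at the end of the long sequence would reveal any growth.

I therefore expect an essentially flat table, with all seven impurities near 0.15% at zero, one, two and three months. As a rough estimate, most entries will fall between 0.14% and 0.16%, with the weakest absorbers scattering slightly more and no consistent trend. Retention times and raw areas may shift more than the contents do. If all seven move slightly together in one session, I would suspect standard preparation before a storage effect.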